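The job is to make amplified DNA glow: uracil is built in, then cut out to leave sites for a dye. Plenty of uracil gives more light early, but very little ends up brighter in a long run, probably because crowded dyes quench one another and loosen the duplex.

My other reading concerns adding gene repeats in yeast by nicking both ends of an array. Weakening one of two strong nicks can improve the gain, perhaps because coincident breaks obstruct repair. Both methods can reward easing off.

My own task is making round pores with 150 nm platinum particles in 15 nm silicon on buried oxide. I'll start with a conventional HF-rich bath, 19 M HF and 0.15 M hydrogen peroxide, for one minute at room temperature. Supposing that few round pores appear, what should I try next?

I'd be tempted to add oxidant, but I haven't tried less, and poor output can mean overshooting. Peroxide corresponds to the uracil or the nicking, so raising it could waste more chips.

With large gold particles on such films, 0.15 M already gives sideways slits despite the abundant HF, probably because oxide bars the way down. Round pores need about 20 mM. For platinum, that is only a suspicion.

I'll hold HF at 19 M, with full HF precautions, and compare 150, 40, 20 and 10 mM peroxide. If I'm right, wide SEM fields should show slits giving way to round openings with circular oxide undercuts. If slits persist, I'll halve the peroxide again.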